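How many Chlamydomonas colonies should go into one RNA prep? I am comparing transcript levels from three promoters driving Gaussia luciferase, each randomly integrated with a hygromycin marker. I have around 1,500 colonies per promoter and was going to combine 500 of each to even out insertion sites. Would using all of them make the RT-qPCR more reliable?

Screen individual colonies for luciferase before you combine anything. Expressers can make up anywhere from under 5% to about 80% of transformants and are often a minority. When they are rare, background can swamp their transcript, so promoters that differ clearly by luminescence look alike by RT-qPCR. Tripling the pool leaves that proportion unchanged.

Grow about 160 random picks per promoter in 200 µL TAP for three days. Subtract the parent strain's luminescence, divide by chlorophyll fluorescence, and count the positives. If most express for every promoter, ordinary pooling may be fine. If few do, regrow and retest the five strongest from each, mix equal cell numbers, and make DNase-treated RNA. Compare by 2^(−ΔΔCq), using independent transformations as replicates.

Label that result as applying to top expressers, and give the positive fraction and unselected pool luminescence alongside it. The RT-qPCR caution has little evidence behind it and reports are mixed, so verify that your mRNA follows activity and stands clear of parental and no-reverse-transcriptase controls.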